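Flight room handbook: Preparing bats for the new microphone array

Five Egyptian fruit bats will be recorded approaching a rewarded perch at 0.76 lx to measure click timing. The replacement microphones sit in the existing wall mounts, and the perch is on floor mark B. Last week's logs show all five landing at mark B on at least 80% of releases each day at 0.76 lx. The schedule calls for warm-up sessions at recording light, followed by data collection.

Follow the schedule as written. Starting in dim light is a concern when these bats have yet to learn where the perch is, and such animals are first trained at about 28 lx. This group already finds this perch at the recording level, so a lit stage would add nothing.

1. Confirm that the perch is exactly on mark B, because even a small displacement can spoil landings guided by memory.
2. Set the room to 0.76 lx from the first warm-up, since the bats already work at that level.
3. Put out inaccessible fruit elsewhere, so that odour does not single out the perch.
4. Vary the release point to discourage a fixed route, and allow three minutes after landings to limit fatigue.
5. Credit landings made after circling, which is normal in dim light, and note direct landings separately.
6. Begin recording once each bat shows 80% success on two consecutive days, which confirms that the equipment change has not disturbed it.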